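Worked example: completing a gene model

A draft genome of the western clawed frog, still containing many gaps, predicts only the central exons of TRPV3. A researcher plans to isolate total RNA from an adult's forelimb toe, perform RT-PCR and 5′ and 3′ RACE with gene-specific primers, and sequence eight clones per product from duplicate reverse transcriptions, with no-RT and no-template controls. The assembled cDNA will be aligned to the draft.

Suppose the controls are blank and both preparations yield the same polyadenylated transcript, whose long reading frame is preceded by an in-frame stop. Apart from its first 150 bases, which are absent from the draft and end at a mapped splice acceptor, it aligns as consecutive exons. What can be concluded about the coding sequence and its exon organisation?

The transcript appears to contain the complete coding sequence. The upstream in-frame stop shows that the reading frame cannot extend farther towards the 5′ end, and the sequence continues through its termination codon to a poly(A) tail.

Could the unmatched 150 bases be a RACE artefact? An accidental fusion would have to recur in two independent reverse transcriptions and land precisely at a splice acceptor, which is very unlikely. The blank controls and spliced structure also argue against contaminating DNA. By contrast, an upstream exon falling in a gap is entirely ordinary in such an incomplete assembly.

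The straightforward reading therefore holds. The cDNA defines the full coding sequence of this toe TRPV3 transcript, and its alignment establishes the order and boundaries of the mapped exons, extending the original prediction. The first 150 bases are spliced upstream sequence missing from the draft. They should be annotated as at least one unplaced exon, with their exact position and any internal intron to be assigned when the gap is filled.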